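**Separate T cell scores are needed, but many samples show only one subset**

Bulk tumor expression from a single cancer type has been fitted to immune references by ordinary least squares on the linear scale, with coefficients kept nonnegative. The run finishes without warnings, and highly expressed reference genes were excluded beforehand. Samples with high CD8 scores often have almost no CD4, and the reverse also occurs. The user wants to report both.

**Likely cause:** Some signature genes may be massively overexpressed in the tumors despite unremarkable reference levels. Their squared residuals overwhelm the other genes and hand the common T cell signal to one subset. Cutting deeper into the references can still miss them.

**Diagnosis:** Compute Pearson's r between the subsets across samples. Suspect this artifact at r ≤ -0.3.

**Action:** Locate the maximum among the remaining signature genes in every sample. Delete the union of those genes from the full tumor matrix and the reference matrix, then rerun the fit. Keep doing so until r > -0.3, and use the resulting scores.

**Verification:** Only a few genes should be gone, with discriminating markers intact. Document them and the first and last correlations. Reaching the cutoff is built into the procedure, and an accuracy gain is unproven, so seek agreement with subset staining.

**If unresolved:** Report a combined T cell value when anticorrelation persists or markers are depleted.

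**Exceptions:** Weighted or robust fits may not need this remedy. It cannot repair anticorrelation imposed by a sum-to-one constraint and should not remove an independently verified relationship.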